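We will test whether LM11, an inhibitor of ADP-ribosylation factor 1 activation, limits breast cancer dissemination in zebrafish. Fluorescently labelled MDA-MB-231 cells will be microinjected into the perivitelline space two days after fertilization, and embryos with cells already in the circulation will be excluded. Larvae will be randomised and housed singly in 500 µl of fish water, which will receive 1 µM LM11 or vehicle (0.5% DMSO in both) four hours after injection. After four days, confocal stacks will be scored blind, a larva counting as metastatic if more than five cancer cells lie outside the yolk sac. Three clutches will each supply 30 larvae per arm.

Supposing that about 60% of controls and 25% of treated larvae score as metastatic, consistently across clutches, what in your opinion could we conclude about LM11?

Let's picture 90 larvae per arm, with about 54 controls and 22 or 23 treated larvae scoring positive. We excluded direct injections into the circulation and randomised before dosing, so injection quality shouldn't explain that gap.

Could we be stunting the host? Zebrafish use Arf1 too, and poorer vessels or blood flow could reduce spread. But dosing begins after the body plan and main circulation are established. To more than halve the metastatic fraction, we would probably need widespread impairment, with oedema, weak flow or obviously small larvae, which we should notice during imaging. Nothing given suggests that at 1 µM, and a slight growth delay is unlikely to be enough. Noting length, circulation and survival at scoring would document this.

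We should also ask whether fewer cells escape because fewer survive or divide. That could contribute, and tumour size in the same stacks would help us judge it. It would change the mechanism, but dissemination would still be reduced.

So we could conclude that 1 µM LM11 limits MDA-MB-231 dissemination in this zebrafish model, by about 35 percentage points, a relative risk of roughly 0.4. That fits a role for ARF1, although attributing it specifically to ARF1 within the tumour cells would need a genetic test.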